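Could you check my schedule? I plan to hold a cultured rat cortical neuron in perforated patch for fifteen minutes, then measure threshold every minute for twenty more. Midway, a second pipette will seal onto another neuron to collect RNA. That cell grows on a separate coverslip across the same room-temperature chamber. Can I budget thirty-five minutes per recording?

Washout is the usual worry in long recordings, but your perforated patch largely prevents it. More interesting is that you handle one cell while measuring another. Preparation can alter the behaviour under study, as when serum starvation silences a receptor, probably by depleting the cells' own growth factor.

Sealing mechanically launches a calcium wave that leaves responding neighbours more excitable for minutes, so nearby cells normally need 5–10 minutes after the latest seal. However, the wave needs a cellular path, apparently through gap junctions, and physically disconnected networks don't respond. Your separate coverslips offer no such path, and the recorded neuron has had fifteen minutes to recover from its own seal. Budget thirty-five minutes and keep measuring straight through the collection.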